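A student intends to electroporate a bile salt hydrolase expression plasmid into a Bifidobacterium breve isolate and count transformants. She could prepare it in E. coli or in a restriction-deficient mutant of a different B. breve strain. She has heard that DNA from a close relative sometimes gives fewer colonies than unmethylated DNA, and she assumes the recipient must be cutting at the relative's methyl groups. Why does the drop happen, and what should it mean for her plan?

Question 1. What effect is she remembering?

In B. longum DSM 20219, plasmid from a restriction-deficient derivative of B. longum NCIMB 8809 yields fewer transformants than unmethylated E. coli plasmid. A donor of the same species can therefore be a handicap. How often this occurs in other strains, including B. breve, is unknown.

Question 2. Is her explanation correct?

It may be, but it has not been demonstrated. Incompatible methylation is a likely cause, although lower plasmid quality could produce the same drop. Colony counts alone cannot separate the two, and she can choose a source without settling the matter.

Question 3. How should she choose?

A restriction-deficient derivative of her own isolate would come first. Lacking that, she can begin with plasmid from dam⁻ dcm⁻ E. coli. To consider the other B. breve, she should test its plasmid against both dam⁻ dcm⁻ and ordinary E. coli plasmid, using equal, gel-checked amounts, one cell batch, triplicate pulses and a no-DNA control. She should then take the clear winner, or the least laborious source in a tie.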